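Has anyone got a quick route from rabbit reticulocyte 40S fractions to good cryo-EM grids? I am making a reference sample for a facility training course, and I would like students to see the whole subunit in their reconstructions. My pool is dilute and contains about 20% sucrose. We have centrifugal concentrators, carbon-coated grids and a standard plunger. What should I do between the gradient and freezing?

The usual first move is to wash away all the sugar for contrast, but free subunits may then clump or fray at the edges. Add five volumes of ribosome buffer containing 10.4% sucrose, bringing your pool to 12%, and concentrate to 2 µM. A tenfold dilution into sugar-free buffer immediately before freezing leaves 1.2%. Screen nearby levels, because this starting point is borrowed from limited human 60S work. Should outer rRNA vanish around a crisp core, retry with extra sucrose before teaching students that it moves.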